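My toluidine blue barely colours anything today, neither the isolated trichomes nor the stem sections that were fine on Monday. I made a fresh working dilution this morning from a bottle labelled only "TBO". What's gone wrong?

My best bet is the new dilution, since sections that stained on Monday have failed too. The bottle may have held a working solution that you've now diluted again. "TBO" normally means toluidine blue O, but that doesn't tell you its strength, solvent or age.

Hold your dilution up to the light. At the usual 0.02 to 0.05%, it should be deep blue in a tube. If it's pale, it's too weak, so check your arithmetic and try the bottle undiluted. If it's dark, suspect the diluent, because acid, high salt or much alcohol all weaken staining.

To tell these apart, stain spare stem sections for one minute in today's dilution, the undiluted bottle and a dilution in plain water, plus Monday's solution if any remains. If only the undiluted bottle works among the new solutions, you overdiluted. If the water dilution works, blame this morning's diluent or a pipetting slip. Rinse and view in water, as ethanol strips the colour.

If nothing from that bottle works, dissolve 25 mg of toluidine blue O powder in 50 ml of water for 0.05%, filter it, and label it with concentration, solvent and date. Get a stem section staining before using more trichomes, whose cuticle can keep out even good dye. Today's pale samples can simply be restained.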